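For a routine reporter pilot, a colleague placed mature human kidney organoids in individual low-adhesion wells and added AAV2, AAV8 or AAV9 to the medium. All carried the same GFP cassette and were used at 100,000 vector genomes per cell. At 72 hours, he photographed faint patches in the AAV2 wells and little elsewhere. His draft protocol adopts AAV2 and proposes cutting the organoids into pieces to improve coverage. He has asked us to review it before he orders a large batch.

Approving this draft would mistake the best of three weak options for the best available, and would blame tissue thickness without testing it. The panel omits AAV6, which should be the starting capsid here. At this dose and time, it can give fluorescence through most of an intact organoid. Even in flat renal cultures, expect AAV2 to miss roughly nine cells in ten while AAV6 misses few, so cutting is unlikely to close the gap.

Before ordering, he should run AAV6 beside AAV2 with the same cassette and an untransduced control. He should count dissociated siblings, dose intact organoids at 100,000 vector genomes per cell and image at 72 hours. Flow cytometry of live single cells, gated on the control, will then give the labelled fraction.

Support for AAV6 in organoids is still slim and image-based. He should therefore examine sections through the core, with LTL staining for proximal tubules and PODXL for podocytes. The final protocol should use the lowest adequate dose that leaves viability and injury markers unchanged.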